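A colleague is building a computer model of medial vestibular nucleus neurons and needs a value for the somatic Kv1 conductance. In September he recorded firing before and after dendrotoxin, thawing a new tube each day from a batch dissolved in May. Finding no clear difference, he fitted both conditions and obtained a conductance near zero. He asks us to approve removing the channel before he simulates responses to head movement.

Establish that the May batch blocks channels before removing anything. The fit assumes that block occurred, so inactive toxin and absent channels yield the same parameter. Properly frozen dendrotoxin may weaken within weeks, and thawing a new tube daily does not exclude that.

He should perfuse a leftover aliquot through the same rig and check that spontaneous inhibitory currents increase in Purkinje cells. A response would support his September data. Without one, he cannot tell when activity disappeared and should repeat with fresh stock, finishing within about four weeks. That interval is a precaution with no decay curve behind it, so a control alongside the recordings counts for more.

The model also needs measurements fine enough to show a threshold fall of 1.5 to 4 mV. With fast synapses blocked, he should measure spontaneous rate first, then inject current to return interspike voltage to baseline, since depolarization can mask the fall. Threshold should be read at 10 V/s from averages of at least 50 peak-aligned spikes.

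Removal is justified only if verified toxin gives confidence intervals excluding meaningful effects. Meanwhile, he should simulate a range of conductances.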